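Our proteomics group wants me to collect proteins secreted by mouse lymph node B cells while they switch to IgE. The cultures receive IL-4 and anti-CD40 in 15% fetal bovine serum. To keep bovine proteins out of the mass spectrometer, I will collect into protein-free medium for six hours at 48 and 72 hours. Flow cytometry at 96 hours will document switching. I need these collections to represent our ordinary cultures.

Each collection records what cells secrete in the collection medium, and mine would lack the serum glucocorticoids that help drive IgE switching. Two such intervals reduce the final IgE fraction. IgG1 stays nearly normal, so it cannot certify these cultures as representative.

I will therefore include corticosterone, initially at 100 ng/mL, alongside the stimuli during each collection, then wash and restore serum. This adds no protein, whereas B-27 would flood the samples with albumin.

First I will split each animal's cells into continuous serum (C), unsupplemented collections (U), and collections at several steroid doses (S), matching solvent and washing. At harvest I will remove bound IgE with 0.1% trypsin for one minute, quench in cold serum, fix, and stain both isotypes intracellularly. Using IgE percentages, I will select the dose that brings (S − U) / (C − U) nearest one.

Restored switching does not prove that secretion is normal. That remains untested, so I will analyze supernatants with and without corticosterone and flag proteins that depend on it.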